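What happens when a treatment changes the sign used to score it? Rat fat stromal cells being reprogrammed into oligodendrocytes are often assessed with the marker O4. Yet one factor, Sox10, induces O4 in cells that have not fully converted, so incomplete recipes look successful.

Botanists face something similar when they take a pink interior to mean that a root nodule houses symbiotic bacteria. Chickpeas treated with cytokinin can form uninfected swellings coloured pink by an unidentified pigment. In each case, the intervention lets new objects pass an old test.

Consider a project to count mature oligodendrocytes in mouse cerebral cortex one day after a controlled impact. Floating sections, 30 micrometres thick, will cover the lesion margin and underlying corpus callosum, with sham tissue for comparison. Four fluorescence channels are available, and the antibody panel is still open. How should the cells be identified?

The customary choice, CC1 alone, would again make one sign decisive after an intervention that might widen its reach. The impact stands where Sox10 and cytokinin stood, and CC1 where O4 and pinkness did. Newly labelled cells would pad the count and conceal oligodendrocyte loss.

There is a particular reason to suspect neurons. In contused mouse spinal cord, nearby grey matter neurons can acquire CC1 staining by 24 hours, although sham grey matter and injured white matter remain scorable. Whether cortex behaves this way needs testing. Combine CC1, the lineage marker SOX10, the neuronal marker NeuN and a nuclear dye. If the problem extends to cortex, CC1 and NeuN should overlap more after impact than in shams. Analyse cortex and corpus callosum separately, and count a cortical cell as a mature oligodendrocyte only if it has both CC1 and nuclear SOX10.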